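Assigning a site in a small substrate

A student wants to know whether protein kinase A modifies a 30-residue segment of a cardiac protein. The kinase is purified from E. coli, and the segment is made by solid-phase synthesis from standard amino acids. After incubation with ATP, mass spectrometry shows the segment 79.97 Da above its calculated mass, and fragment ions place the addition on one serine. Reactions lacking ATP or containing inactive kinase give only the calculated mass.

Such a mass shift arises when a kinase transfers the terminal phosphoryl group of ATP to a side-chain hydroxyl. Each transfer adds 79.97 Da, and fragments that retain the modified residue reveal its position.

The spectrum does not record when the transfer took place. This matters for substrates expressed in E. coli, where host kinases can phosphorylate serine, threonine and tyrosine even in proteins without a kinase domain. Because phosphatases may not remove it all, those substrates need a baseline blot and site map from the same preparation.

This segment, however, was assembled chemically from unphosphorylated amino acids and has never been inside a cell. Only the enzyme came from bacteria, and phosphate on the enzyme does not alter the segment's mass. The usual interpretation therefore holds, and the existing controls suffice.

The student should check that the fragment ions bracket the serine, repeat the reaction, and report the residue as a protein kinase A site in vitro. Whether it is used in heart tissue is a separate question.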